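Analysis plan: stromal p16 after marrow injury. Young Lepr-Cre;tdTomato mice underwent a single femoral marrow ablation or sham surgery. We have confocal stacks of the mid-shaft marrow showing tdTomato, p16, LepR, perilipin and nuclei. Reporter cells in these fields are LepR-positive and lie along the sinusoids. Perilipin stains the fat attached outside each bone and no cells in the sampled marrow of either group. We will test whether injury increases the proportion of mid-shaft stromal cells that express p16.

Counts of this kind arise when Cre permanently switches on a reporter in Lepr-expressing cells, which keep the label whatever they or their descendants become. Where injury has filled marrow with fat, the labeled population therefore includes adipocytes, and these can carry most of the p16 signal while passing for stroma.

Here, the perilipin stain has worked and shows no adipocytes in the sampled marrow, and the reporter cells still express LepR. We will therefore score them as stroma in the usual way.

1. A reader blinded to treatment will count nucleated tdTomato-positive cells and those with a p16-positive nucleus, using one threshold set from negative controls.
2. We will divide the positive count by the total, combining fields to give one value per mouse.
3. We will compare injured and sham mice, accounting for sex, and report the difference with its confidence interval.

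A higher proportion will be reported as increased p16 expression in mid-shaft stromal cells. Whether those cells are stably arrested would require further assays.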